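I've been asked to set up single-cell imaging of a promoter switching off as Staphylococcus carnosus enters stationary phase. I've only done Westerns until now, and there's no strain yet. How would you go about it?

I would image hourly flask samples of a destabilized GFP reporter, because stable GFP lingers once growth stops, and pads reproduce stationary phase poorly.

1. Clone the promoter and a staphylococcal ribosome binding site ahead of codon-optimized, fast-folding GFP, with and without a staphylococcal ssrA tag. Try both ASV and the milder LDD as its last three residues, since strong tags can leave cells invisible. Rates vary by species, so keep the brightest version that fades within your window.
2. Electroporate strain TM300 using a low-copy shuttle vector. Integrate it later if cell-to-cell variation matters.
3. Shake at 37 °C, recording OD into stationary phase.
4. Spot 1 µl on 1.5% agarose in PBS and image immediately at 100×, with fixed exposures and several hundred cells per sample, across three cultures.
5. Include nonfluorescent and constitutive tagged controls, and measure decay after blocking translation in both growth phases. Your Westerns can confirm protein loss.

To follow individual cells, use microfluidics fed with progressively spent medium. For transcription directly, RNA FISH needs no engineered strain.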